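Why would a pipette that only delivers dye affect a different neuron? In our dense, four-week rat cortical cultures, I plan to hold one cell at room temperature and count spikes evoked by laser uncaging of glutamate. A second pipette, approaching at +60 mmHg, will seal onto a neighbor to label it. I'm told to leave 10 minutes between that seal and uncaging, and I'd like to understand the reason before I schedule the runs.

The cause is mechanical, so a dye pipette does it too. Outflow and indentation open mechanosensitive channels, starting a calcium plateau that spreads, mainly through gap junctions, to about a third of nearby neurons. Those cells temporarily fire more readily, which would inflate your spike counts even with input resistance looking normal. Whether the calcium itself or the accompanying depolarization raises excitability is unsettled, but waiting restores roughly baseline firing either way. Seal the dye pipette, note the time, and program the first uncaging pulse for 10 minutes later.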